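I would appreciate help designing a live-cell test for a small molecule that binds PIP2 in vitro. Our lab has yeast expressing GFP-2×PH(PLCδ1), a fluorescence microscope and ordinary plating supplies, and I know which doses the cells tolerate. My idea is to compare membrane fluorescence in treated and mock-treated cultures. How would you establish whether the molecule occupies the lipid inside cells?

Run your comparison in yeast whose PIP2 has already been partly consumed by PI3K p110α. Ordinary cells can look unaffected even when a binder is disrupting signaling, probably because the PH probe protects the lipid it holds.

Enzyme strength matters most. Choose the myristoylated form for microscopy and the soluble form for growth. CAAX-anchored p110α removes so much PIP2 that little is left for your molecule to affect.

Grow strains with galactose-inducible active or kinase-dead enzyme in raffinose. Give each 2% galactose plus molecule or vehicle for five hours. If the active strain with vehicle is almost fully labeled or almost blank, retune induction. Score more than 100 cells per group in at least three runs. For each strain, calculate percent labeled with vehicle minus percent labeled with molecule. A sequestering agent should give the larger difference with active enzyme.

Next, spot dilutions at your tolerated dose, comparing soluble with kinase-dead p110α, and PLC1 overexpression with empty vector, on shared plates. Extra inhibition provides useful corroboration, since the approach rests on one compound. Finally, measure total PIP2 to distinguish masking from loss.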